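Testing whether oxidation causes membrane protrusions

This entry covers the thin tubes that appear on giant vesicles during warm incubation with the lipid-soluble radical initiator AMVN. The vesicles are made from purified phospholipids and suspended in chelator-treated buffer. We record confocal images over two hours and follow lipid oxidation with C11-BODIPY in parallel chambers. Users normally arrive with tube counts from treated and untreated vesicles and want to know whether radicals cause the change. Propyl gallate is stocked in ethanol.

Add propyl gallate and look for inhibition. This approach can mislead with living cells that signal through H₂O₂. In starved U2OS cells, for example, the compound increases filopodia, probably by converting released superoxide to peroxide, and catalase is then the proper test. These vesicles consist of purified lipid. They have no oxidases and no signaling machinery to turn peroxide into actin growth. The initiator drives lipid radical chains, which propyl gallate interrupts, so the standard design applies.

1. Divide one vesicle preparation into vehicle, propyl gallate alone, initiator alone, and initiator with propyl gallate. Using one batch keeps differences in lipid composition out of the comparison.
2. Start at 20 µM propyl gallate and include a lower and a higher dose. The amount required depends on lipid concentration and radical supply.
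3. Add the antioxidant before the initiator, because it can stop chains from spreading but cannot repair oxidized lipid.
4. Match solvent, temperature and osmolarity across chambers, since each can change vesicle shape by itself.
5. Image for two hours with the same low illumination throughout, because excitation light can also oxidize membranes.
6. Check the C11-BODIPY signal. An unchanged tube count says little unless the antioxidant has really reduced oxidation.
7. Score tube number and length separately on coded images, as either may change alone.
8. Calculate the fraction prevented as (initiator − initiator with gallate) / (initiator − vehicle). Use mean counts from each independent preparation, because vesicles sharing a chamber are not independent replicates.

When oxidation and tube formation fall together, and gallate alone leaves shape unchanged, report that the result supports a radical-driven process. When oxidation is blocked but tubes persist, examine physical causes, such as evaporation or initiator partitioning into the bilayer. Neither reading requires additional catalase or peroxide chambers.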